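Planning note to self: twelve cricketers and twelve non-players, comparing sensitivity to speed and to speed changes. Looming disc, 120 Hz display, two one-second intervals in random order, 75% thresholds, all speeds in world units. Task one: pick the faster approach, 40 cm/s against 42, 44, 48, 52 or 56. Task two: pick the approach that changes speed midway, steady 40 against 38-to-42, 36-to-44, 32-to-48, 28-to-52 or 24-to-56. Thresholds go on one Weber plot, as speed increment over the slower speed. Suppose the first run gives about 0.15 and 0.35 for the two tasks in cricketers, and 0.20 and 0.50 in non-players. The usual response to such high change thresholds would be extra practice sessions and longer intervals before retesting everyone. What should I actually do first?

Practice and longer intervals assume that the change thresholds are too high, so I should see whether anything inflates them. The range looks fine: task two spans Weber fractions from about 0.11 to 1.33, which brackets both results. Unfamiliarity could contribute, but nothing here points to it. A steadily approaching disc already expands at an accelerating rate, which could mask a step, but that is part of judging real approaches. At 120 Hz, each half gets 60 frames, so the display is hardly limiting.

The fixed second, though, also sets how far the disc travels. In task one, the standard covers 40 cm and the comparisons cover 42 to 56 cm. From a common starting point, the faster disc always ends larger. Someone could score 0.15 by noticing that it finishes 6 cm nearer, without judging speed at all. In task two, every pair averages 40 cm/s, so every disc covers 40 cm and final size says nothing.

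Task two may have a shortcut of its own, though. The changing disc always ends faster than the steady one, so someone could pick the faster ending without ever seeing a step. That comparison offers only the half of the step above 40, whereas my plot counts the whole step and divides it by the slower starting speed.

I can turn the thresholds back into speeds to see how much this matters. For a step from 40 minus d to 40 plus d, I plot 2d divided by the starting speed. The cricketers' 0.35 gives d of about 6, or 34 rising to 46. The non-players' 0.50 gives 8, or 32 rising to 48. Those endings exceed 40 by 15% and 20%, which are just the task one thresholds. Ordinary speed discrimination could therefore produce the whole gap, with no help from distance. The match doesn't prove that people compare endings, but I'm confident these numbers establish no deficit for practice or longer intervals to fix.

I'll first rescore everyone's existing task two data as end speed minus 40, divided by 40, and compare the two thresholds within each person. Since the size cue in task one remains possible, any later session will include catch trials with equal speeds and unequal travel.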